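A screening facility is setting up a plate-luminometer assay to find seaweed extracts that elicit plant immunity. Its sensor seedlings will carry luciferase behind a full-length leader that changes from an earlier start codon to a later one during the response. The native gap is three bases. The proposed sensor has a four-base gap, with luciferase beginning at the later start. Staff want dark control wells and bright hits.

1. Why are the control wells likely to emit light?

The four-base gap puts the earlier start out of frame, but ribosomes that overlook it still translate luciferase. A luminometer readily detects this background, which can obscure weak hits.

2. How should the sensor be built?

Pair a strong initiation context at the earlier start with about 15 added nucleotides between the starts, because neither reliably silences the reporter alone. Use an adenine-rich context with a purine at −3, and five histidine codons as the spacer. The resulting 19-base gap remains out of frame. Keep the whole leader, and exclude extra starts and any decoy-frame stop before luciferase.

3. Should staff keep the native context and coding sequence to protect the response?

They need not assume so, since elicited bypass can persist without either. That knowledge comes from only one leader, however. They should plate the combined, frameshift-only, context-only and spacer-only designs with in-frame controls, apply buffer or a known elicitor, and look for low resting light that rises without an increase in mRNA.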